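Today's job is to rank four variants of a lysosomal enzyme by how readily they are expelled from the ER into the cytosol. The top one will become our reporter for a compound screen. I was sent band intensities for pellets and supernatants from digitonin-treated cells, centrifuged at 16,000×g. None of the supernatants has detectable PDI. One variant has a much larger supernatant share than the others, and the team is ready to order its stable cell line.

Hold the order until the variants have been ranked on supernatants cleared at 100,000×g. That is what I will tell the team, because the present samples still contain transport vesicles. The apparent winner might simply leave for the Golgi most efficiently, and we would end up screening for trafficking inhibitors. PDI would not warn us, as it largely remains in the ER. Each current value is only an upper bound on extracted free enzyme, and the excess may differ enough between variants to reverse their order.

I will prepare fresh extracts, add the high-speed spin for 30 minutes at 4°C, and verify that ERGIC-53 pellets while Hsp90 stays soluble. I will also expose both supernatants to trypsin, starting at 0.3 mg/ml for one hour at 4°C. Free enzyme should be lost without detergent, and enclosed enzyme only with Triton X-100.

Each variant's score will be final supernatant / (final supernatant + both pellets), corrected for cell equivalents. Before we commit, the winner must also show prior ER entry, such as signal peptide cleavage.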